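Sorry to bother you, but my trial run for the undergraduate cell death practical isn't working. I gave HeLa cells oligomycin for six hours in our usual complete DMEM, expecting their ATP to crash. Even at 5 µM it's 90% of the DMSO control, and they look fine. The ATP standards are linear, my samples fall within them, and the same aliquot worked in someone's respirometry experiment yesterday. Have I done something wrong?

It doesn't sound as though you've done anything wrong. This is the expected result for HeLa cells in ordinary DMEM. Oligomycin blocks mitochondrial ATP synthesis, but with plenty of glucose they maintain their ATP through glycolysis.

To get the crash, rinse the cells and switch to glucose-free DMEM containing 10 mM galactose and your usual glutamine. Use dialysed serum if possible, because ordinary serum brings some glucose with it, or omit serum for a short exposure. Oligomycin at 1 µM should then lower ATP sharply within an hour or two. If you only have your usual medium, add about 50 mM 2-deoxyglucose alongside oligomycin, and include it alone as a control because it also lowers ATP.

For the class, I'd use glucose and galactose, each with DMSO or oligomycin, so your present result becomes half of a nice lesson in metabolic flexibility. Try 1, 2, 4 and 6 hours beforehand to fit the timetable.

ATP will fall before the cells visibly die, so a death readout may need plates treated the previous evening. Severe ATP depletion also tends to cause necrosis. If you want students to see classic apoptosis, include 1 µM staurosporine for four to six hours.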